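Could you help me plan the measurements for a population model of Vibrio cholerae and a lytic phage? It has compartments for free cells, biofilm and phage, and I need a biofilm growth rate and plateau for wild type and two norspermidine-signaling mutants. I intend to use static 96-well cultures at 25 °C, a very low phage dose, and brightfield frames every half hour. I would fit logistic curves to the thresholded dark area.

Settle what that area contains before fitting it. Under these conditions, at least one phage causes norspermidine-signaling mutants to form aggregates that wild type does not. Cells unable to make the matrix polysaccharide VPS form them too. If they reach your masks, your fitted parameters will partly describe clumping that needs no VPS.

1. Run a few wells each of ∆vpsL and wild type with your phage, imaging for the full period you intend to model.
2. Normalize local contrast, threshold, and score each frame with and without removing large connected objects. Inspect the masks.
3. If the uncapped ∆vpsL curve stays near zero relative to wild type, leave the cap off.
4. If it rises appreciably, set one cap for all wells between its aggregates and wild-type biofilms. A value of 0.026 mm² suits one setup, but derive yours from your images. Check late frames, since discarding mature biofilms would lower your plateau.
5. If no cutoff separates them, measure labeled matrix.

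Fit the mutants when the infected null gives a flat curve near zero and wild type keeps its biofilm through the last frame.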